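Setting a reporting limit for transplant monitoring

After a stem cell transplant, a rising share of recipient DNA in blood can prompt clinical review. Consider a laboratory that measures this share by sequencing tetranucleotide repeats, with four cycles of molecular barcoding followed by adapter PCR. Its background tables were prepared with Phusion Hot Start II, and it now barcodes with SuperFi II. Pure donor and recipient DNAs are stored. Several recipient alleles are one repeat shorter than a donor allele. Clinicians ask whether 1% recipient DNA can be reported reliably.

The reporting limit depends on how often donor molecules lose a repeat during copying and so resemble recipient molecules. This stutter must be measured with the current barcoding enzyme. Proofreading and a DNA-binding domain do not make two polymerases equivalent, and moving from Phusion to SuperFi II may about double the background. The excess alone could resemble a recipient contribution of 1% or more.

Neither the brevity of barcoding nor consensus calling removes the concern. The first enzyme can affect raw stutter more than the adapter enzyme does, and its errors can dominate a barcode family. Consensus reduces stutter roughly threefold with either enzyme, leaving their ratio intact.

Establish the limit as follows.

1. Barcode replicates of pure donor DNA with each enzyme in its own buffer. Hold input, cycling and adapter enzyme constant.
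2. Check the fraction of reads assigned to the repeat loci at the low enzyme and primer concentrations actually used.
3. At each locus, divide reads one repeat short, reads one repeat long and other erroneous reads separately by all assigned reads.
4. Repeat the calculation after consensus, requiring three reads per family. Wrong families containing no correct read probably reflect barcoding errors.
5. Adopt the barcoding enzyme with lower stutter and adequate yield, probably Phusion. Only then optimize the adapter enzyme.
6. Rebuild the background tables with the final chemistry, setting each threshold above the variation among donor-only replicates. Favor recipient alleles away from stutter positions.
7. Test prepared mixtures around 1%, and claim that limit only if they separate reliably from pure donor DNA.

The twofold figure is a planning estimate from limited evidence. Cycling conditions, repeat length and possibly enzyme lot can alter it, so simply doubling the old tables is inadequate. Repeat the donor-only measurements whenever the enzyme or lot changes.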